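A hasty observer would say that honeybees responding equally to every odour in a training blend had learnt them all equally. Yet diluting the odours can uncover large differences. A strong smell probably triggers tongue extension even from a faint memory. The general point is that something weak can still produce a full-sized response.

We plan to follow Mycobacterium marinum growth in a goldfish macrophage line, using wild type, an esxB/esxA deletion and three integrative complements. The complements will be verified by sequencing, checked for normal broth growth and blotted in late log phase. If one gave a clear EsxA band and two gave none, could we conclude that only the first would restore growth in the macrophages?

**What to notice.** The size of a cause is standing in for the size of its effect. Where the effect saturates, that substitution undervalues small causes.

| Bees | Bacteria |
|---|---|
| Strength of memory | Amount of EsxA |
| Tongue extension | Intracellular growth |
| Faint memory, full response | Invisible protein, possibly full rescue |

The bee observer wrongly infers a strong cause from a full response. We would be making the reverse inference, and might write off two good controls.

**What is known.** In Dictyostelium, a complement can grow approximately like wild type despite undetectable EsxA, probably because growth requires less than a blot can reveal. For goldfish cells, this is grounds for checking.

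**What to do.** Retain all three clones. Infect alongside wild type and mutant in at least three independent experiments, matching starting loads and normalising each curve to its first value. A working complement should repeatedly surpass the mutant and come close to wild type, band or no band.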